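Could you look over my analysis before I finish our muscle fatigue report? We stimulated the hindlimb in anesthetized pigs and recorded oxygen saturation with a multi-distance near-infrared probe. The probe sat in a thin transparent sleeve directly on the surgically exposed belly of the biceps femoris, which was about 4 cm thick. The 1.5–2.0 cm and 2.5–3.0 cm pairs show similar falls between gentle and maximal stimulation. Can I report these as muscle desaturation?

Near-infrared saturation reflects all the tissue in the sampled volume. When millimeters of fat lie beneath a probe, both pairs can understate the fall and still agree, which calls for relating falls to fat thickness and comparing total hemoglobin between pairs. Your probe sat directly on thick muscle, however, so there was no overlying fat to dilute the signal.

Go ahead as planned. For each pig and pair, subtract saturation during maximal stimulation from that during gentle stimulation. Report each pair's mean fall and confidence interval as muscle desaturation.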